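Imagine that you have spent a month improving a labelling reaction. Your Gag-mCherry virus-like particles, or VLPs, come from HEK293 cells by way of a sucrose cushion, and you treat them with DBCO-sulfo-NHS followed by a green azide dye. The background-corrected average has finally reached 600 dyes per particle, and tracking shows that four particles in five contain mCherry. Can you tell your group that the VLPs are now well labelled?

Not yet, because the remaining fifth are extracellular vesicles, which can be far more reactive despite coming from the same cells. Could they hold everything? They would need 600 divided by 0.2, or 3,000 dyes each, which is plausible. So label vesicles from a mock transfection, keeping culture history, vesicle concentration and chemistry alike, and measure their load, E. Your VLPs get the remainder, (600 − 0.2E)/0.8. If E is near 3,000, that is about zero. Then check under the microscope how many red particles are also green. It may be just a few percent.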